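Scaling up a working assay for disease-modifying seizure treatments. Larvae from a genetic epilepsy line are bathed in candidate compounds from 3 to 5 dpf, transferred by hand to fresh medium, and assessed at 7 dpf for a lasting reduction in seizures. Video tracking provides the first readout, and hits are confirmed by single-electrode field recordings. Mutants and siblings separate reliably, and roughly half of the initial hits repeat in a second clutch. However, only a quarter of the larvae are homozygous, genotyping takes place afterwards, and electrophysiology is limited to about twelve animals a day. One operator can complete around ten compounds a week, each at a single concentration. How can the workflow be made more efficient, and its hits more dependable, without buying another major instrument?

The biggest gain is to stop spending wells and recordings on unwanted genotypes. Sort homozygotes before dosing if they have a visible phenotype, such as the dark pigmentation of scn1lab mutants. Otherwise, genotype live at 2 to 3 dpf by fin clip or gentle enzymatic DNA release, after checking that sampling leaves seizures unchanged. This gives up to four times as many mutants per plate.

- Replace hand transfers with mesh-bottomed inserts moved through three washes, and stagger two cohorts weekly.
- Check tolerability in spare siblings, then screen at the highest tolerated concentration and one third of it. Start with 12 to 16 mutants per group, adjusting for your measured variance.
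- Randomize positions, include vehicle on every plate, and score seizure-like bursts. Check touch responses to catch sedation.
- Require a second clutch and a dose response from fresh compound before electrophysiology. Record blind, with concurrent controls, allowing about two days per finalist.
- Include an acute anticonvulsant as a washout control, since retained drug can mimic disease modification. Clearance varies by compound and two days in fresh medium may not be enough, so outsource LC-MS on each finalist, using pooled heads at 5 and 7 dpf. If drug remains, retest once it is negligible before calling the effect disease-modifying.

If live genotyping proves too slow, keep genotyping afterwards but use crude lysates with a plate-based melt or allele-specific assay. Before changing anything, resample your existing vehicle data to set a hit threshold with a known false positive rate.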